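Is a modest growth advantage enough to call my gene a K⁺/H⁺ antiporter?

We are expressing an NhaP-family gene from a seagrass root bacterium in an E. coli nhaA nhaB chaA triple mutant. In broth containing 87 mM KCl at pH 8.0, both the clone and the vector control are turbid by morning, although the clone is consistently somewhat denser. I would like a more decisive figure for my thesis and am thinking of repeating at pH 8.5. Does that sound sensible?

Stay at pH 8.0, remove the added KCl and take your reading at 24 hours. The supplement helps your vector control tolerate alkali, which is why you see only a difference of degree. At pH 8.5 you might lose both cultures even if your gene works.

Make the broth from 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, adjusted with Tris base alone. The nutrients bring enough potassium for rescue. Preculture at pH 7.0, also without KCl, to OD600 1.0, then use a 1% inoculum at 37 °C.

Support for these exact conditions is limited, so check them with two more controls. A known K⁺/H⁺ antiporter should grow at pH 8.0, while a Na⁺(Li⁺)-only antiporter should fail along with your vector. All should grow at pH 7.0. If the pattern differs, step through pH 7.5 to 8.5 for the mildest setting that separates them.

Should your clone show its advantage only with 87 mM KCl, low potassium affinity remains possible. Before claiming antiport in the thesis, demonstrate acridine orange dequenching in everted vesicles using sodium-free KCl.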